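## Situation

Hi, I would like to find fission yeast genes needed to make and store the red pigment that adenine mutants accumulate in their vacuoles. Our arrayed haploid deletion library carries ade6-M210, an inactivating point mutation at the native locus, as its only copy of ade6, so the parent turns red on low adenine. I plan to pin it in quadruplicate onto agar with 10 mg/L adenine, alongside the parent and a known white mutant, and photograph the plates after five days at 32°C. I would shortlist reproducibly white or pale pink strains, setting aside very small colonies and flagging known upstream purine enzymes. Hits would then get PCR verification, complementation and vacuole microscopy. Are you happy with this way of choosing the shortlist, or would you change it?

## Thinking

Red colour in an ade6 mutant requires that the purine pathway run as far as the block, that adenine become scarce enough to release feedback inhibition, and that the accumulated intermediate be processed into vacuolar pigment. The shortlist is sound if whiteness in this library mostly reflects failure of those steps.

One alternative is that deletions alter the marker itself. Colour screens with ade6 inserted in heterochromatin report silencing, and those with nonsense alleles can report readthrough. Here the only copy is inactive and at its native locus, and M210 is, as a matter of background knowledge, a missense allele. Changing its expression should not restore function. Occasional revertants or contaminated wells could be white in all four pins, but PCR verification and complementation would expose them.

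Poor growth is a more plausible source of false hits, because a colony that never exhausts its adenine may stay pale. Setting aside very small colonies removes the worst cases, at the acceptable cost of missing some sick vacuolar mutants. Dense pinning changes nutrient competition compared with streaked colonies, but should hasten adenine depletion, and the parent and white control will show the contrast actually achieved. Five days at 32°C on 10 mg/L adenine is within ordinary practice for this organism.

Blocks earlier in purine synthesis will also give white colonies by removing the precursor. These are already being flagged, and their recovery will usefully show that the screen works. Less obvious effects on precursor supply will remain, but they are legitimate requirements for making pigment.

The last concern is that a storage mutant might stay red with its pigment in the wrong place. Colour development is generally understood to depend on delivery to the vacuole, so many such mutants should be pale, and the inclusion of pale pink strains catches partial defects. Redundant transporters could escape, which limits completeness without undermining the hits. Microscopy can then examine localisation.

The selection rule fits this strain and question with fairly high confidence, and the screen should proceed unchanged.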